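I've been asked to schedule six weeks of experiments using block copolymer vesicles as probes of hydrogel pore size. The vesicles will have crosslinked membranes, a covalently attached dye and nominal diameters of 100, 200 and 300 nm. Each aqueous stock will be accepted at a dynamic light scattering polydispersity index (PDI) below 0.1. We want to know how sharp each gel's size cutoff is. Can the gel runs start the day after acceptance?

Dye leakage would be most people's first worry, but ours will be bonded to the polymer. My difficulty is that the acceptance test mostly sees one end of a population, while the experiment selects for the other. Whenever a check gives little weight to small members, they can pass unnoticed and then govern the outcome.

Light scattering underweights small particles, probably one reason why broad vesicle batches, even ones containing spheres, can have low PDIs. Those particles would carry dye into gels that exclude the nominal size. I'd see a blurred cutoff and blame irregular pores.

A PDI under 0.1 won't establish that my probes are narrow, and √PDI won't give me a width to correct with, so characterisation needs its own slot. First comes transmission electron microscopy of every stock, to reject those with spheres. Next comes small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, roughly 0.02 nm⁻¹ for my largest radius. I'll fit a vesicle model with smearing, and start the gels once the relative radius spreads are around 15% or less.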